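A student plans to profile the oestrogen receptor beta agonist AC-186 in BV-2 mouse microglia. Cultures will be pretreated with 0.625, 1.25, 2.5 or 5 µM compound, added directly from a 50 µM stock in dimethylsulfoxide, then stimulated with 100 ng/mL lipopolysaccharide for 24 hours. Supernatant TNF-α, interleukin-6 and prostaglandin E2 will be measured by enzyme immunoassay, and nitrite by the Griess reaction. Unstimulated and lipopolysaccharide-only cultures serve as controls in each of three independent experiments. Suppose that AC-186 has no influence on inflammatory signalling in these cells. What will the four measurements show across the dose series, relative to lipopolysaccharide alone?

Adding a compound directly from dimethylsulfoxide normally works because the stock is concentrated enough to keep the solvent near 0.1%. Your stock is only 50 µM, so the four doses deliver 1.25%, 2.5%, 5% and 10% solvent, while the lipopolysaccharide-only control receives none.

At around 1–2%, dimethylsulfoxide can already dampen inflammatory responses. At 5–10% for 24 hours, it is likely to injure or kill many BV-2 cells, leaving fewer to release mediators. AC-186 combined with lipopolysaccharide could also be toxic, but nothing here suggests that, and the solvent alone is sufficient to cause large losses.

You should therefore expect TNF-α, interleukin-6, prostaglandin E2 and nitrite all to fall broadly with dose, with modest or uneven changes at the bottom and values probably approaching unstimulated levels at the top. This would look like an anti-inflammatory effect even though the compound has none. Have the student prepare a stock of at least 5 mM, keep solvent at 0.1% in every well, include a lipopolysaccharide-plus-vehicle control and measure viability in parallel. Under those conditions, an inactive, nontoxic compound should leave all four measurements unchanged.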